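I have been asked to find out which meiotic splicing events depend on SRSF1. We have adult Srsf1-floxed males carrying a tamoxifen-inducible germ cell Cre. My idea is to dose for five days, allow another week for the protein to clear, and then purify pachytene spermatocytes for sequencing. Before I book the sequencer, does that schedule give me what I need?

That week could cost me my cells. After Ddx4-CreERT2 deletes Hnrnpa2b1, most spermatocytes lack the protein two days after dosing, and then die by apoptosis. By day 6, late pachytene is nearly empty and most remaining pachytene cells are protein-positive, as I would expect if deficient precursors stall and undeleted cells advance. Srsf1 could run faster or slower. I will stain knockouts and tamoxifen-treated controls on days 0, 2, 4 and 6, count pachytene cells, score SRSF1 loss by stage, and book the earliest day with enough pachytene cells, most of them negative.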